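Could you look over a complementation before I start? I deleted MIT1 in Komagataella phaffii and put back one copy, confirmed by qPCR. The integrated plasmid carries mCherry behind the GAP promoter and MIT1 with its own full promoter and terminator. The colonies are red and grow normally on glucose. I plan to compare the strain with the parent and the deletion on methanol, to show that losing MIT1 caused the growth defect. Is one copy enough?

Yes, one copy is the right choice. Trouble arises when GAP drives the cell's only MIT1, because native expression climbs sharply on methanol while GAP-driven supply can fall. Such strains grow slowly and need a copy-number series. In your plasmid, GAP drives only mCherry, and MIT1 keeps its own promoter, so it should be induced as usual.

Go ahead with your comparison. Wash the cells, start replicate methanol cultures at equal density, and follow them for several days. Growth like the parent's, with the deletion still failing, demonstrates complementation.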